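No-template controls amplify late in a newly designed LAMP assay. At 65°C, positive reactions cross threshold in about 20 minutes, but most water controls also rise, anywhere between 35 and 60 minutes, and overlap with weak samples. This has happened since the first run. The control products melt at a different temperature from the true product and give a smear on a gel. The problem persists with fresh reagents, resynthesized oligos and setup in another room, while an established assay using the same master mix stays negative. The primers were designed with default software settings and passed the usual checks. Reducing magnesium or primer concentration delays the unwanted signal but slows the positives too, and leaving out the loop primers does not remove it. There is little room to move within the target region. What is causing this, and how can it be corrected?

The primers are almost certainly amplifying each other, most likely through a dimer or hairpin involving FIP or BIP that default checks missed.

Run eight water replicates each of FIP alone, BIP alone and both together, then omit F3 and B3 in turn from the full set if needed. Examine the implicated oligos for 3′ pairing, including across the internal junction.

Shifting or trimming the offending end by two or three bases often suffices. Also try trimming both F1c and B1c from their 5′ ends, since shorter primers may interact less. The best length varies, so test about 17, 15, 14 and 12 bases (segment Tm roughly 57 down to 40°C). Alternatively, disrupt the pairing with a substitution in the middle of F1c or B1c, or a short thymidine linker if pairing spans the junction. Compare variants using weak positives and 20 blanks for 90 minutes, and keep the fastest clean one.

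If background remains, try 66 to 68°C or 0.4 to 0.8 M betaine. Your fallback is a strand displacement probe against a loop, which reports only the true product.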